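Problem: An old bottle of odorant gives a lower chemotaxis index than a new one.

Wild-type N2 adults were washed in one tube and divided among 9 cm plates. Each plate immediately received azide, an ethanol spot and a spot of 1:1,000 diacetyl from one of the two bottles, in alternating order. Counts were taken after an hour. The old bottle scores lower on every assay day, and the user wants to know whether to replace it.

Action: Replace the bottle and keep your assay schedule. Timing can distort a comparison when washing makes one strain, such as touch-insensitive mec-4, clump for about 15 minutes while the other is already following the odor. That calls for letting both disperse before adding odorant. Here every animal is wild type and comes from the same tube, so neither group has a head start. Calculate (worms at odor − worms at control) / total worms for each plate as usual, and read the consistent difference as weaker attraction to the old stock.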